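A control that shifts a measurement in the treatment's direction conceals part of the treatment's effect.

For example, a molecular tension sensor missing an anchor should report no pulling. In tissue it can report more than the complete sensor, possibly through unintended attachments, so real tension comes out negative after subtraction.

Likewise, injecting rats with vancomycin is supposed to spare the gut bacteria that oral dosing disturbs. Yet bacterial metabolites fall either way, possibly because bile carries drug into the intestine, and comparing routes understates the bacteria's role.

**Exercise**

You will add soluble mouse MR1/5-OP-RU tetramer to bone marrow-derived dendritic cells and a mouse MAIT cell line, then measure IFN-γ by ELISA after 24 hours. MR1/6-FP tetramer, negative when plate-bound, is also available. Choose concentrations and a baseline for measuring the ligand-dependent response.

**Solution**

The 6-FP tetramer corresponds to the anchorless sensor and the injection, since its inactivity in this living system is assumed. Any IFN-γ it induces would, if subtracted, make the response look too small.

With human monocyte-derived dendritic cells, high concentrations of MR1/6-FP can stimulate despite plate-bound silence. The cause is unknown and the evidence concerns one clone, so in mice an upturn is only a suspicion. To settle it, titrate both tetramers from well below 0.1 pM to your highest intended dose, with dendritic cells present throughout. Use both cell types without reagent as the baseline. Select a concentration giving a clear, unsaturated 5-OP-RU response with 6-FP still at baseline.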